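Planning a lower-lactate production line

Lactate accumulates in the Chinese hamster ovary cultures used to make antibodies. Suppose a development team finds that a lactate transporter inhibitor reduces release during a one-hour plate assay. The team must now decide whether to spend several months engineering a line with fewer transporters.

Most people would start engineering immediately, yet rising internal lactate can restore export. Evidence is mixed: pancreatic cancer lines compensate, breast and osteosarcoma output can remain low, and lactate slows mouse T-cell glycolysis. Test the production line first.

Measure permeability by rapidly withdrawing lactate from loaded cells: multiply the initial rate of intracellular pH rise by intrinsic buffering capacity, then divide by [H⁺]in[lactate]in. Compare it with post-lag output over 16 hours. A proportional decline supports the project only if intracellular pH holds, because slight acidification from drug or medium also suppresses glycolysis.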